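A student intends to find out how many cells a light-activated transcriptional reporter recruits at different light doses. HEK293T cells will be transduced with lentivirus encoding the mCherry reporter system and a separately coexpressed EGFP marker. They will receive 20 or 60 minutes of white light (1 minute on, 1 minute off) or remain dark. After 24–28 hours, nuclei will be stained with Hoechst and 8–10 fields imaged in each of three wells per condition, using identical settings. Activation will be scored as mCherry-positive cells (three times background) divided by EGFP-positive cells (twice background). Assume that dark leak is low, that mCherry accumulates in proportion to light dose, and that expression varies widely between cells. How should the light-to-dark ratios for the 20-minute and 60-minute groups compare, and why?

Both ratios should be well above one, and the 60-minute ratio should be higher, though not necessarily by threefold.

The longer treatment delivers three times as much light, so each responsive cell makes about three times as much induced mCherry. Because expression varies widely, strong expressers cross the threshold after 20 minutes, while weaker ones need the larger dose. Both groups share the same small dark fraction, so their ratios differ exactly as their activated fractions do. Cells that are already positive add nothing by becoming brighter, so the gain shrinks as the responsive population is used up. For illustration, 2% positive in darkness, 30% at 20 minutes and 50% at 60 minutes would give ratios of 15 and 25.

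Scoring intensity would give a different fold change, with the induced signal tracking dose more closely. That does not undermine this comparison, because the student is asking how many cells are recruited. Counting with fixed thresholds measures exactly that, and the larger dose will recruit more.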